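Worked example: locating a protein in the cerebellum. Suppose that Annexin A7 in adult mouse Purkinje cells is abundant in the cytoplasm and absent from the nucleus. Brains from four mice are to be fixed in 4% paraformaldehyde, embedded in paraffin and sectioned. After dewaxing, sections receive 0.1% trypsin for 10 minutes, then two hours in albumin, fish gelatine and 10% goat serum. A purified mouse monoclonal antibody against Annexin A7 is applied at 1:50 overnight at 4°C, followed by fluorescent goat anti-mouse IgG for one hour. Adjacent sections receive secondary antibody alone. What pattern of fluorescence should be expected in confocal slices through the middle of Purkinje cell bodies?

Each Purkinje cell body should show bright cytoplasm surrounding a dark, rounded nucleus. At low magnification, these cells will form a row of fluorescent rings between the molecular and granular layers.

The signal follows the protein. Fixation holds Annexin A7 in place, brief trypsin digestion helps expose its epitope, and the secondary antibody marks where the primary has bound. A Purkinje nucleus is roughly 10 micrometres across, whereas a high-resolution confocal slice is roughly 1 micrometre thick, so cytoplasm above and below contributes little to a central slice.

Could the antibody bind something else in the treated tissue and light up the nucleus? It would have to recognise a nuclear molecule strongly enough to rival an abundant cytoplasmic target. Nothing here suggests such a cross-reaction, and a purified monoclonal antibody on thoroughly blocked sections gives little opportunity for general sticking. A faint haze would leave the contrast intact.

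The adjacent sections given secondary antibody alone should lack the bright cytoplasmic rings. They may show some fluorescence in vessels and meninges, where anti-mouse IgG finds the animal's own immunoglobulin, but this is easily distinguished from Purkinje cell bodies. In the fully stained sections, all four mice should show the same pattern of strong cytoplasmic fluorescence, possibly extending into the proximal dendrite, with nuclei at or near background.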